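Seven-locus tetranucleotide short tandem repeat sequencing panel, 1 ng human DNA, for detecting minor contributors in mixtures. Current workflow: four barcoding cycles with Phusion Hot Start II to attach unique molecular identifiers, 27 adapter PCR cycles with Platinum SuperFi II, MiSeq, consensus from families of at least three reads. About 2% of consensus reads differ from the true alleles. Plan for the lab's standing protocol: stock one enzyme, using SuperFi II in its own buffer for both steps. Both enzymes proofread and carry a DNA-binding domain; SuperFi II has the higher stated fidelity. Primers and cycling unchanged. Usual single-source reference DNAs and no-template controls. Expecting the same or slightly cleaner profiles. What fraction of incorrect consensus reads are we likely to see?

I need to know what makes up the present 2% before crediting a better enzyme with reducing it. Consensus removes most sequencing errors and most errors from the 27 adapter cycles, and that step isn't changing anyway. Errors made while the identifier is being attached are inherited by the whole family. So the swap falls on the very step that consensus cannot correct.

If those errors were mainly substitutions, higher fidelity should help. But at roughly one substitution per million bases, a 200-base amplicon copied up to four times gives under 0.1% incorrect molecules. Even eliminating those would barely move 2%. In tetranucleotide repeats, the much likelier source is slippage, usually giving products one repeat short.

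Stated fidelity tells me little about that. A slipped strand can realign with a perfectly paired 3′ end, leaving proofreading nothing to remove. A DNA-binding domain may help, but having one doesn't make two enzymes slip equally. The buffer changes too, and SuperFi II's is formulated to alter annealing, so identical primers and cycling needn't give identical barcoding. Poorer tagging or smaller families could weaken the consensus.

Does its good record in the adapter PCR reassure me? Not much, since an enzyme that slipped more than Phusion could look fine there, with its mistakes outvoted. The reference DNAs would probably still give the right genotypes, and the blanks would stay clean. Extra stutter would show only if I counted it, yet it sits exactly where a minor contributor's alleles often fall. With about 300 copies per locus in 1 ng, a heterozygous 2% contributor supplies only about three per allele.

I therefore expect errors to remain at the percent level, with no fidelity-based reason to fall below 2% and a real risk of exceeding it. I can't get a tighter figure from these specifications. I would keep Phusion for barcoding until both enzymes have been compared on replicate 1 ng reference samples, and switch only if per-locus incorrect consensus fractions and usable family counts are no worse.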